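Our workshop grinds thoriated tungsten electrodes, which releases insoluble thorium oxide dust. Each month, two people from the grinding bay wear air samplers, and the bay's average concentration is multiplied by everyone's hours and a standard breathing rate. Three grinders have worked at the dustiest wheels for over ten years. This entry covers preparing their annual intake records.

1. Verify sampler efficiency, breathing rate and similarity between colleagues, because group air estimates can run severalfold low.
2. If predicted levels are detectable, collect repeated 24-hour urines from these grinders for thorium ICP-MS. Urine reflects what actually entered the body.
3. Subtract unexposed controls' excretion, because diet contributes thorium.
4. Divide by the ICRP Type S (slow absorption) prediction for 1 Bq/day over each grinder's service, giving intake in Bq/day.
5. Compare with air estimates for those same years, since urine reflects accumulated exposure. Investigate persistent gaps and reassess individually, because no universal multiplier exists.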